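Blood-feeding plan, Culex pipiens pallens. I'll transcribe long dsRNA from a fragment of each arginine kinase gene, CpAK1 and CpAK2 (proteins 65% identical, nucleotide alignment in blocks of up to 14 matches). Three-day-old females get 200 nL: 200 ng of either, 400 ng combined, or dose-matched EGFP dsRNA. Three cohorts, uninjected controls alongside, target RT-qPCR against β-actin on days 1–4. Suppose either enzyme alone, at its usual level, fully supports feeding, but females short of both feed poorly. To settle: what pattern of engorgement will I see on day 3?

Dicer cuts long dsRNA into siRNAs of about 21 nucleotides, and these direct efficient cleavage only where they pair with a transcript along nearly their whole length. Could dsRNA against one kinase also silence the other, making a single injection behave like a double? That would need shared stretches of roughly 19 or more nucleotides. The longest here is 14, so appreciable cross-silencing is unlikely, whatever the protein identity. Each dsRNA should lower its own target and leave the other enzyme at about its usual level.

On day 3, I therefore expect females given CpAK1 or CpAK2 dsRNA alone to engorge about as often as the 200 ng EGFP controls, even with their target transcript clearly reduced, because the remaining enzyme is enough. Females given both should engorge markedly less often than the 400 ng EGFP controls, with the size of the drop depending on how far the two proteins have fallen. EGFP groups should be close to uninjected females, perhaps slightly lower from handling. Only the combined knockdown should impair feeding.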